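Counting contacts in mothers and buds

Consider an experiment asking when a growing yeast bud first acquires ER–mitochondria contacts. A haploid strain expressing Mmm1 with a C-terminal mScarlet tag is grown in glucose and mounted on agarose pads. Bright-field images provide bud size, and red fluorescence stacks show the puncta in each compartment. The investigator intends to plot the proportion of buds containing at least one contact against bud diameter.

Use Mdm12 or Mdm34, tagged C-terminally at the chromosomal locus, together with a mitochondrial matrix marker. Tagged Mmm1 resides in the ER and, in approximately one quarter of cells, produces puncta lacking both a neighbouring mitochondrion and detectable ERMES partners. Respiratory growth and mean counts may remain normal, yet a single such punctum would turn a negative bud into a positive one.

Acquire both channels through mother and bud at intervals of 0.2–0.3 µm. Score a bud as positive only when an individual optical section shows a punctum overlapping or adjoining the matrix signal. Puncta containing two labelled subunits provide a reference for the permitted separation.

Where the Mmm1 strain must be retained, add the matrix marker and apply the same criterion, preferably confirming each punctum with another subunit. Report both the excluded share of puncta and the share of cells containing them, as the frequency is uncertain outside W303. The resulting curve describes the arrival of mitochondria-associated ERMES. It neither demonstrates lipid transfer nor accounts for other tethers.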